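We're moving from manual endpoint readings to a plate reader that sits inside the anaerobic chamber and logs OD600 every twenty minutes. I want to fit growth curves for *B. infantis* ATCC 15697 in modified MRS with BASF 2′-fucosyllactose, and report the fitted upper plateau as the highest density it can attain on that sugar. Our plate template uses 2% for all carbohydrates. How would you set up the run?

Change the template so that sugar concentration varies. A fitted plateau describes only the dose in that well, however many time points support it. For this strain and sugar, in acetate-free, Tween-free modified MRS, final OD tops out at 0.4–0.8%. At 2% you could fit an excellent curve and still fall short of the attainable density by nearly half.

1. Assign the eight rows to 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2%, with replicates and a blank in each. Keep medium strength and inoculum uniform.
2. Log for 72 hours, then resuspend and take a final reading to check that settling hasn't distorted the plateaus.
3. Measure pH before interpreting a low plateau as acid arrest. The decline has no established cause, and simple acid accumulation is unlikely. Should the low-plateau, high-sugar wells prove more acidic, repeat with more buffer.
4. Fit each well separately and plot plateau against dose.

Report the plateau near the top of that plot, together with its concentration, as the attainable OD.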